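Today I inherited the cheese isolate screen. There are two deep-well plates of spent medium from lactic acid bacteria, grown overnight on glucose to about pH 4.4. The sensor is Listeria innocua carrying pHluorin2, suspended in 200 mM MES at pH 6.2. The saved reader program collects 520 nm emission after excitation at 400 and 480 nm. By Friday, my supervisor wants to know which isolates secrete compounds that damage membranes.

My first thought was to mix 1:1 and rely on the MES. But these cultures are full of lactic acid, which can suppress fluorescence until neither excitation peak remains. The reader would still give me two numbers to divide, and I could discard a real producer or chase a useless isolate.

So the NaOH comes first. Anywhere from pH 5.5 to 6.5 will do for this pass. Then I'll mix and wait 30 minutes, with sterile medium, 10 µg/mL nisin, and neutralized producer and non-producer supernatants alongside.

The program needs 440 nm excitation too. Cells permeabilized at pH 6.2 keep both peaks, so real hits and real negatives should both give F400 − 2×F440 + F480 > 0. Anything else is invalid, and I'll check its pH and redo it.

Only then will I scale F400/F480 linearly, setting nisin to 0% intact and medium to 100%. Isolates at 50% or less need confirming with fresh supernatant at exactly pH 6.2. Since it isn't established how common the peak loss is, I'll also scan our producer control with and without neutralization.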